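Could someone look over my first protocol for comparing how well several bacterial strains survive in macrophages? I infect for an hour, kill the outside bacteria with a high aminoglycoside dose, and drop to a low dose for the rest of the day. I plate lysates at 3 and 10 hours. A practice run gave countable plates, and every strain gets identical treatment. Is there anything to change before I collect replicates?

Best answer: Yes, leave out the low dose. Macrophages continually drink their medium, so the drug can reach the bacteria you meant to shelter. Sensitive strains lose more, which means identical treatment can produce a completely false survival difference. A dose that barely kills in medium can still do this.

First, find the lowest dose that kills every strain in your culture medium within one to two hours. Infect for an hour at about one bacterium per cell, wash three times, and apply that dose for two hours. Wash three more times, using 1 ml of warm drug-free medium per well in a 24-well plate, and lyse your baseline wells.

Give the others 500 µl of complete medium without antibiotics, omitting penicillin and streptomycin too. At hour 10, inspect the monolayer, wash, lyse, and plate. Survival is final colony count divided by baseline count.

To detect outside growth, plate supernatants after washing, at intervals, and before harvest. If counts per well become substantial relative to lysates, improve the kill and washes, change the medium periodically, or finish earlier.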